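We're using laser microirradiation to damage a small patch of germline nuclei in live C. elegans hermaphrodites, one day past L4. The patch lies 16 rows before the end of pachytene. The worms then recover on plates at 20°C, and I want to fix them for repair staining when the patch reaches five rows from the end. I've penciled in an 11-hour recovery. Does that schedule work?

Plan on about 17 hours. Nuclei slow as pachytene advances, so after 11 your patch would still be near row 9. Time the two regions separately: four mid-pachytene rows at 0.79 rows per hour take five hours, and seven late-pachytene rows at 0.57 take twelve. These speeds are approximate, and damage may alter them. Check by photoconverting H2B::Dendra2 in irradiated patches in each region and dividing their displacement by a roughly ten-hour recovery time. If that isn't possible, fix batches at 14, 17 and 20 hours.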